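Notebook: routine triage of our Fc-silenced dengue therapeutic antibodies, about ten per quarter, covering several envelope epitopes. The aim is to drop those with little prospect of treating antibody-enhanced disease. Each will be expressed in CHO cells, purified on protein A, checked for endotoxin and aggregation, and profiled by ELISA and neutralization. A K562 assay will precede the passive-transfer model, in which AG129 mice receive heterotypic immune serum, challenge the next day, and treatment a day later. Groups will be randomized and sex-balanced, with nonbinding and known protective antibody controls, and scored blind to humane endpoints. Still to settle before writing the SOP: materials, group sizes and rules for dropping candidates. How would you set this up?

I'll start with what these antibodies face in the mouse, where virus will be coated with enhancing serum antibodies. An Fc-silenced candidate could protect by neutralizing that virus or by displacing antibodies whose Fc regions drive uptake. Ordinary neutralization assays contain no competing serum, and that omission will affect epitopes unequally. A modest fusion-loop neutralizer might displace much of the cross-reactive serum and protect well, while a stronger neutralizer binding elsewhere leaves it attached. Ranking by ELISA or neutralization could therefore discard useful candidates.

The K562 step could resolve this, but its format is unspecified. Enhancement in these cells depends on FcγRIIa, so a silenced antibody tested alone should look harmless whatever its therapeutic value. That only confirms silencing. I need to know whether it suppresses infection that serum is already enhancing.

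But whose serum? The plan says only that it is heterotypic. If protection depends partly on displacement, a candidate's result depends on where the enhancing antibodies bind and how tightly. Mouse immune serum is the convenient choice, yet mice and people make different antibody repertoires against dengue. With several epitopes in the panel, a candidate could lose against mouse antibodies while coping well with the human ones it is meant to face. Both controls could behave perfectly as I discarded it. I cannot say how often that would happen, and human serum does not guarantee prediction of patient outcomes, but a dropped candidate gets no second chance.

I would therefore specify convalescent human sera from at least two donors with primary infections of a serotype other than the challenge, tested separately. Each needs its own enhancing dose established in K562 cells and in mice, against nonimmune human serum. I would rank candidates by K562 suppression of those same sera, then use roughly eight mice per group. I would drop a candidate only if it fails to protect against every donor's serum while the protective control rescues, never for mouse-serum failure or modest neutralization alone.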